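How much does a broken mutant prove? Remove every aromatic residue from the floppy segments of TDP43, and the protein stops forming droplets and splices RNA poorly. Droplets seem essential, until you change only the phenylalanines, which prevents droplets and leaves splicing nearly intact. The broad edit also takes out two tryptophans that assist splicing separately.

One variant that works can therefore outweigh others that fail through collateral damage. Keep that in mind for your project.

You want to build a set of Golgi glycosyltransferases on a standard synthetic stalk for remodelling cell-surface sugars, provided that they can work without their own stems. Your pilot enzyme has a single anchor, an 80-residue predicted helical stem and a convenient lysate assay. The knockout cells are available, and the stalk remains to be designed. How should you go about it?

You too will be removing many residues together, and whatever else they provide will go with them, unnoticed in the total loss. Your counterpart to those tryptophans is the helix's compactness. Eighty flexible residues can extend to 280 Å, against its 120 Å. Poor activity might persuade you that the enzyme needs its own sequence when it only needs different spacing.

With TDP43 you would narrow the mutation. Here all the sequence must go, so vary the length, which an equal residue count won't hold constant. Linkers can be oversized or undersized, and about half the count can succeed where both extremes disappoint, though we know that for only one enzyme. Please order glycine-serine stalks of 4, 44 and 80 residues, compare their abundance-corrected activities with wild type, and use the winner to judge whether the native sequence is needed.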